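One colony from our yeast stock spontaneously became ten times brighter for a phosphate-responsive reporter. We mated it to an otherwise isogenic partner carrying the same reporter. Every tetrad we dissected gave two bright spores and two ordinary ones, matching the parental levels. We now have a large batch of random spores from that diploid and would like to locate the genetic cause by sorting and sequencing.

Pooled allele counts arise because sorting enriches a causal allele along with whatever is inherited beside it. With clean sorting, a marker at recombinant fraction R from a single cause reaches frequency 1 − R in one pool and R in the other. The difference, 1 − 2R, peaks at the cause.

By the same reasoning, a neighbor of effect b changes a locus's apparent effect from a to a + b(1 − 2R). In divergent strains with many causal variants, opposing neighbors can thus erase each other's signals. Extra unselected meioses may expose them, though labs report mixed success and you would need to verify the benefit in your cross.

Here, 2:2 segregation in an isogenic background points to one large locus, with no opposing neighbor to remove. Use the spores you have. Sort bright and ordinary haploids, then sequence both pools and an unselected control. At each variant, compute G = 2Σ O ln(O/E) from the observed and expected allele-by-pool counts. Look for a mutation nearly fixed in the bright pool and nearly absent from the other, and confirm it by reconstruction.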